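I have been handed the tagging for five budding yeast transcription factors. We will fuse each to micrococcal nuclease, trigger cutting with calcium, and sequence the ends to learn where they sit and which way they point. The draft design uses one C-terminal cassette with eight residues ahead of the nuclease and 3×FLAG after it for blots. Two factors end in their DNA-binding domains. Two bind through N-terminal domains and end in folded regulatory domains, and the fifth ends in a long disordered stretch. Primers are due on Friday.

What catches my eye is that FLAG comes after the nuclease, where it adds nothing to the tether. The two regulatory domains could hold the enzyme away from DNA, and with only eight residues I might get well-expressed fusions that never cut. On the fifth factor, the tail probably sets the reach anyway. I cannot count on sharper cuts for any of them.

First, I will rearrange the cassette to read factor, eight vector residues, 3×FLAG with a few joining residues, then nuclease. That gives about 33 mostly hydrophilic residues of linker.

Next, I will pursue direction by choosing ends. The first two factors keep their C-terminal tags. The N-terminal binders get N-terminal versions, and I will inspect the other end of the tailed protein too.

I will stop digestion at about 30 seconds and use those samples for both sites and orientation, with free nuclear nuclease run in parallel. Each track gets multiplied by genome size over mapped fragments before I subtract the control. Then I will average ends per base in 100 bp windows aligned by motif strand, using matches at p < 0.001 because weaker ones can lack asymmetry.

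Known sites should exceed random regions by something like tenfold or more. Once that holds, a dominant flank tells me orientation. Equal flanks will not prove that binding is unoriented. If an expressed fusion is silent, I will lengthen its linker before doubting that it binds.

Any poor-motif peaks from a 20-minute sample will need independent confirmation. I would also compare their shape and proximity to strong sites against random positions searched and aligned identically.

Support for 33 residues is thin, and the reach explanation is unproven. If we still want the short version, I will run it beside the long one, factor by factor.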